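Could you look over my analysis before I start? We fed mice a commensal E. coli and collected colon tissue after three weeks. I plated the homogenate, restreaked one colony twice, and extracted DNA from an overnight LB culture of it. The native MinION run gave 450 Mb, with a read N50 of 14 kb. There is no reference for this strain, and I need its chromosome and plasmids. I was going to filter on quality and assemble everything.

Your plan is sound. Selecting reads by Dam methylation is useful when mammalian DNA dominates an extract, because host repeats can survive subtraction and pose as plasmids. You extracted from a purified colony grown in broth, so the mouse DNA was left behind during plating.

Drop the worst reads, go gently on length filtering to protect small plasmids, and assemble with Flye. For a 5 Mb genome, you have about 90-fold depth before filtering. Polish the result, then inspect the graph for closed replicons with even coverage.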